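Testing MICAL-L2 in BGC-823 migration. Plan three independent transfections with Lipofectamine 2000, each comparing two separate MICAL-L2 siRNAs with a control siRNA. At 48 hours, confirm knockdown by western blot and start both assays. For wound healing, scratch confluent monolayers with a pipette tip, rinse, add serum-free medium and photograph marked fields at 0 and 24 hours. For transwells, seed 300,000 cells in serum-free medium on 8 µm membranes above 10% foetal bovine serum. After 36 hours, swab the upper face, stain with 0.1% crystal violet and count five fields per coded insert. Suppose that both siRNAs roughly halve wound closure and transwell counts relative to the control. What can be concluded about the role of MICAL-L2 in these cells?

Both readouts depend on cell number, so could reduced growth or survival mimic slower migration? Division could contribute to transwell counts over 36 hours, but a confluent, serum-starved monolayer divides too little in 24 hours for growth arrest to plausibly halve closure. Death on that scale would be evident as thinning and detachment in the scratch photographs. The similar reduction in both assays therefore points to motility, and agreement between two siRNAs makes an off-target effect unlikely. With knockdown confirmed and the effect consistent across three transfections, we can conclude that MICAL-L2 is needed for efficient migration of these cells in vitro, both into a wound and towards serum.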